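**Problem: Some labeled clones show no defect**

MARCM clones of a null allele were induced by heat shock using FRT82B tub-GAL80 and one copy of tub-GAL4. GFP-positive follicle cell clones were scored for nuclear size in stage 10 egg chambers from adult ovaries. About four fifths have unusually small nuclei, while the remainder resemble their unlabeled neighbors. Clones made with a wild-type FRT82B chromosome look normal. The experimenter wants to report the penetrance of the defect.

**Assessment:** Normal-looking clones call for particular suspicion in larval central brain neuroblasts, which can heritably switch off an intact tub-GAL80 and become green without becoming mutant. Work in that tissue needs an independent genotype marker and a background count. These clones, however, are in the ovary, and that background has not been detected in gonads. It is reasonable to read GFP as marking mutant cells in the usual way.

**Action:** Score mutant and control clones at the same stage, blind to the cross, using a fixed threshold for nuclear size relative to unlabeled neighbors. Divide the number of affected clones by all clones scored, keeping the normal ones in the denominator. Report the resulting penetrance of about 80%, with the numbers of clones and females and a confidence interval obtained by resampling females. No correction for false clones is needed.

**Follow-up:** The unaffected minority may reflect protein perdurance, redundancy, or chance. To explore perdurance, lengthen the interval between heat shock and dissection, and see whether larger, older clones are more consistently affected.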